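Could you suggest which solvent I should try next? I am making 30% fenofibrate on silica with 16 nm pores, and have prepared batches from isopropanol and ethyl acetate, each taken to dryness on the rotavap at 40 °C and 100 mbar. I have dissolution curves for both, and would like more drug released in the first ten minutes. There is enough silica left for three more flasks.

Spend the next flask on hotter evaporation, which can matter more than solvent choice. Your present conditions tend to leave crystals, probably because fenofibrate precipitates from cool solution before it is adsorbed. Keep ethyl acetate and the 30% loading. Vent the rotavap and distil at atmospheric pressure, with the liquid at 77 °C, until none is visible. Any earlier vacuum would cool it, however hot the bath. Finish with 30 minutes below 10 mbar, then compare non-sink dissolution with your existing ethyl acetate powder before changing anything else.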